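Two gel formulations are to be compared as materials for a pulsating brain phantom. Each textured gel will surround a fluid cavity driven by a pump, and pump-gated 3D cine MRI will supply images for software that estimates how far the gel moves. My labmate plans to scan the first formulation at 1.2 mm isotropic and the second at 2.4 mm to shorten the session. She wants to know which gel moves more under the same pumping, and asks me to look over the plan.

Displacement from cine images is inferred from changing intensities, so the voxel size can alter the answer. In human brain cine at 3T, 3D q-aMRI optical flow reads higher with voxels coarser than about 1.8 mm, despite matched matrix size and physical smoothing. It does not simply average the motion down. The same behaviour isn't established for gels, but if it occurs, her second formulation could seem more mobile merely because of its scan.

She should give both gels one resolution and identical processing. Before considering any size other than 1.2 mm, she should test it on one representative phantom. With the pump setting fixed, she can alternate between 1.2 mm and the candidate size in one session until she has two scans of each. After matching the matrix and the smoothing distance, she should compare regional displacements in millimetres. If changing resolution shifts them clearly more than repeating a scan does, voxel size is affecting her measurement.

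For the formulation comparison, I advise scanning both gels at 1.2 mm.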